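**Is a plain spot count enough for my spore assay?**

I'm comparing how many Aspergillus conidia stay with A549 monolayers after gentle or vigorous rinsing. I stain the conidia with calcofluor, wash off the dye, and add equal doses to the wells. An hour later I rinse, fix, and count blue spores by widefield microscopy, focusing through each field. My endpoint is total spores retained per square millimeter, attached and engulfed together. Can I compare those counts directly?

**Best answer:** Yes, you can. Calcofluor misleads when it is added after coculture and dimness is taken to mean engulfment, because conidia outside epithelial cells can also stain poorly. Separating inside from outside calls for confocal stacks with a membrane marker.

You stained the spores before they met the cells, and you count them wherever they sit, so nothing depends on dye exclusion. Choose fields at random, divide the count by the area examined, average within each well, and compare the rinses across independent experiments. Label the result as cell-associated conidia.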